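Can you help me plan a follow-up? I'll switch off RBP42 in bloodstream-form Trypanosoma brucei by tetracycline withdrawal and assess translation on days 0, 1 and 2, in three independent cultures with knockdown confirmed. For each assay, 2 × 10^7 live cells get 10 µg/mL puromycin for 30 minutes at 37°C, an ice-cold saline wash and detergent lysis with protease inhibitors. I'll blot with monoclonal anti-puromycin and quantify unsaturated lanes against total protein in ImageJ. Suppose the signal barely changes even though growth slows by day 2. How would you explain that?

A flat signal could arise if labelling reached a ceiling. Puromycin at 10 µg/mL is about 18 µM, or roughly 10^16 molecules per mL, against roughly 10^12 ribosomes in the sample, so it will not run out. Ribosomes release puromycylated chains and reinitiate, so labelling over 30 minutes still depends on continuing translation. Turnover of those chains may compress small differences but is unlikely to conceal a major shutdown.

Antibody binding to pre-existing proteins could also give a constant signal. To make a halving of synthesis look like a 10% fall, however, background would have to supply 80% of the control signal. That is unlikely for a monoclonal antibody against an adduct absent from untreated cells, and it would usually appear as discrete bands instead of a broad smear. Lanes without puromycin and with cycloheximide pretreatment would establish the baseline.

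The likeliest explanation is that bulk translation per unit protein is largely preserved in living cells through day 2. Growth can slow because RBP42 loss affects particular messages, metabolism or division. Even halving translation of targets that make up 10% of synthesis would lower the total by only 5%. Polysome profiling of candidate mRNAs or quantitative proteomics is the useful follow-up.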